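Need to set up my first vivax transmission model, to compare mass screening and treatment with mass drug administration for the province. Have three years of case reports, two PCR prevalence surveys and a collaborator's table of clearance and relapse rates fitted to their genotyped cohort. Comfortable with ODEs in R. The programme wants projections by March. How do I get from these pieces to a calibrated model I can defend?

I'd adapt a published vivax ODE model in deSolve, with susceptible, patent and subpatent states, each with and without hypnozoites, plus routine treatment and prophylaxis. Hypnozoites drive your comparison, because screening misses carriers without detectable blood infection.

First, ask your collaborator for their equations and joint posterior draws. Clearance and relapse estimates depend on each other and on model structure, and a duration that already includes relapses would count them twice in yours. Relapse models fitted to one marker can also split long infections into short ones joined by relapses. If that's their design, treat duration and time to relapse as probable lower bounds, unless their method recovers long durations in simulation.

Using those as priors, fit transmission intensity and the fraction of infections reported, with a negative binomial likelihood for monthly cases and a binomial for the surveys, adjusted for clustering and PCR sensitivity. Burn in to a stable seasonal cycle, and add importation if travel matters. Start with optim, then use MCMC. Check that you can recover simulated parameters and predict year three from the first two.

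Apply campaigns as deSolve events with matched timing and coverage, say one to three rounds at 60 to 90 percent, with and without primaquine. Allow for test sensitivity, adherence, and G6PD and pregnancy exclusions. Report cases averted over three to five years with intervals, and show whether the ranking survives different relapse assumptions. Include a recalibrated scenario with infections several times longer and fewer relapses, since clearing a longer infection prevents more transmission.

Aim for a calibrated baseline by January. I'd only switch to an existing individual-based model if the programme needs household targeting or detailed age effects.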